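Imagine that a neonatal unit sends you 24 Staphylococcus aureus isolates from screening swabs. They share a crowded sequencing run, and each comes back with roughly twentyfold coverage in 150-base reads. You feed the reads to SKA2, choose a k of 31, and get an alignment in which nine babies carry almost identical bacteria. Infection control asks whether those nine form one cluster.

You can't tell yet, because you may have thrown away most of their differences. Unless told otherwise, the program believes a k-mer only after seeing it five times. Surely twentyfold is enough? Well, a 150-base read holds just 120 of these k-mers, so twenty becomes sixteen. Quality filtering cuts that further. Then a site has to clear the bar in most of your isolates at once. Every variable site that fails makes the babies' strains look more alike.

So let the counts set the bar. Run `ska cov` at your k, including your thinnest samples, and look at where errors give way to real sequence. Take the suggested cutoff, or the histogram's trough for more sensitivity. Expect about three. Go back to the reads and run `ska build` with that `--min-count`.

You should now catch around nine SNPs in ten. That expectation comes from simulation, so check `ska nk` totals against genome size, examine missing sites, and try adjacent thresholds. If the cluster won't hold still, get more reads. And tell infection control which depth and threshold you used.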